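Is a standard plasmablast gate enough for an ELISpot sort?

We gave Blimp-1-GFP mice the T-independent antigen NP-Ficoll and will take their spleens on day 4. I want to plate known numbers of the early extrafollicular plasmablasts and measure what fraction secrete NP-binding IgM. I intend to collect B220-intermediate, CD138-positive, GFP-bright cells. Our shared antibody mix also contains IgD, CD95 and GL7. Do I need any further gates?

Your usual gate is fine, after the normal live singlet selection. Reading GL7 together with reporter intensity matters when you are after mutated cells leaving germinal centers. Those seem to lose GL7 while gaining Blimp-1, so you would keep the bright GL7-low cells and drop the dim, mostly germline ones.

You are collecting extrafollicular plasmablasts four days into a T-independent response. There is no mutated germinal center population for you to rescue, and germline cells are what you expect. Sort the B220-intermediate, CD138-positive, GFP-bright cells and plate them.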